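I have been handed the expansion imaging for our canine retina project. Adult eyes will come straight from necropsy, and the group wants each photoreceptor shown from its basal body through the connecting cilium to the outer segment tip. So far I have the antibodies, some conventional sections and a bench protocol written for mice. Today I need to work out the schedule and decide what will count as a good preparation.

Dog outer segments need much more fixation than the cilia that carry them, probably because stacked membranes are harder to stabilize. If I copy the 15-minute mouse step, I can expect convincing axonemes attached to wrecked outer segments.

So I will book two days for fixing the opened, emptied eyecups: 4% paraformaldehyde for 3 hours, then 2% for 24 hours. My instinct says this will restrict swelling, but expansion should stay near fourfold. The shortest adequate time is unknown, so I won't trim it.

Afterward I will isolate neural retina from 5 mm punches and anchor it overnight at 37°C in 2% acrylamide with 1.4% formaldehyde. It then needs 90 minutes in monomer without initiators, followed by gelation with initiators for 45 minutes on ice and 60 at 37°C. I must keep all 90 minutes of SDS denaturation at 95°C before expanding.

I will accept a preparation on two separate grounds. Its gel diameter should grow about 4.2 times, and its rhodopsin and cone arrestin outlines should resemble those in my unexpanded sections.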